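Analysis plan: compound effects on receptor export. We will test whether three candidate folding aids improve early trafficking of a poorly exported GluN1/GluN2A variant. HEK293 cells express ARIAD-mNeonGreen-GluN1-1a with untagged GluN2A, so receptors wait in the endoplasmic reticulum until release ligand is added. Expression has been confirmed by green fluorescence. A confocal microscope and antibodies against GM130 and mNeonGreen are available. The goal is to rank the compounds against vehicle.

The primary endpoint will be surface delivery 60 minutes after adding 1 µM release ligand. GM130 overlap is unsuitable because even wild-type GluN1/GluN2A can reach the membrane without detectably building up in the Golgi. An effective compound could therefore appear inactive.

Cells will be fixed in 4% paraformaldehyde for seven minutes, stained unpermeabilized with anti-mNeonGreen and a far-red secondary, and refixed. Each cell's score will be background-subtracted surface staining divided by native mNeonGreen fluorescence, normalized to released, vehicle-treated wild type. We will collect at least 50 cells per condition across independent transfections and model the variant's log scores with compound and ligand as factors.

Unreleased wells and released GluN1-1a alone should be essentially unstained. Hits will undergo an antibody-uptake assay, since slower internalization could also raise surface signal.

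Evidence for the missing Golgi buildup is limited, and laboratories differ. A wild-type pilot will therefore record both readouts at 0, 30, 60 and 120 minutes, with GluN1/GluN3A at 0 and 30 minutes confirming that we can detect Golgi enrichment.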